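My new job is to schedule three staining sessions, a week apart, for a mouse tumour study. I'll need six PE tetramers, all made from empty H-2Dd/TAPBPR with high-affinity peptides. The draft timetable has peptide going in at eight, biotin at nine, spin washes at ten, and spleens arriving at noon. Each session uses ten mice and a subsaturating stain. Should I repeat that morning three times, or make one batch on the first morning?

Both choices allot a single hour to replacing a tightly associated partner. When that partner also makes the site less welcoming, replacement can lag far behind what the incoming ligand's affinity implies. And a spin filter can't separate two things that are still stuck together.

Here TAPBPR widens the groove and cuts peptide binding about a hundredfold. Either timetable would give me tetramers with chaperone still on them. With a subsaturating stain I'd risk undercounting responders in all three sessions, and their agreement would falsely reassure me.

An hour is simply too short for H-2Dd. I should expect it to cost about 2.5-fold in EC50, although that figure rests on one peptide. I'll make one batch, starting several days ahead. Each peptide goes in at tenfold molar excess over monomer and stays overnight at 4 °C. Next day I'll block, wash, and run all six beside a no-peptide control, looking for loss of TAPBPR at 45–50 kDa. Any that keep the band get longer loading and a check that the peptide binds. The cleared stocks keep for three weeks at 4 °C, enough for all three sessions.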